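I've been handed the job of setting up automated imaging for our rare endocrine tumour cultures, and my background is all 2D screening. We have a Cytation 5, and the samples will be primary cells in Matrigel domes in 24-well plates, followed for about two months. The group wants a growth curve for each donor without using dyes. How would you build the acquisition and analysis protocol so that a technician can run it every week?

I'd use brightfield z-stacks and plot total projected organoid area over time. Unlike count, area stays informative when organoids fuse or aggregate.

Plate 20 to 30 µL domes centrally using a template, ideally at least three per donor. In Gen5, start with the 4x objective, a whole-well montage with 10% overlap, and slices about 100 µm apart from the plastic through the dome's full height. In adult pheochromocytoma cultures, organoids can emerge outside the dome from about two weeks, so only crop to the dome once a full run shows where each tumour type grows. Use fixed focal heights, since autofocus wanders in Matrigel, and fixed exposure. Run at 37°C with CO2 if available, and prewarm the plate lid to prevent fogging.

For analysis, stitch, make a focus projection, and detect dark objects with background flattening and hole filling. Start with a 30 to 40 µm minimum, exclude rim and wall shadows, and keep the upper size limit generous. Export total area, count and median diameter, inside and outside the dome. Check the masks against hand outlines from several donors, then lock the settings. If debris defeats thresholding, train ilastik on exported images.

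The technician should image on the same weekday before feeding, inspect the overlays, flag bubbles or damaged domes, and save the raw stacks. Normalise each well to its first week, and start a new curve segment after passaging.

Dense clumps can grow without spreading much, so validate area against cell counts at splitting. In pheochromocytoma, a web of cells can contract into a clump resembling a giant organoid, so log that separately. Glucose consumption in spent medium is another useful dye-free check.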